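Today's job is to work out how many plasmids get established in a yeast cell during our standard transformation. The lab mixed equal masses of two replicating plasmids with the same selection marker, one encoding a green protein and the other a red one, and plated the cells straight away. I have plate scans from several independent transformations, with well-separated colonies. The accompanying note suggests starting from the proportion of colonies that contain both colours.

Each colony records what took hold in one cell. But few mixed colonies could mean either few founders or one plasmid doing most of the founding. Equal masses in the tube don't settle that, since even perfectly matched delivery can give unequal establishment. If I assume an even split, I get only a floor, perhaps half the real value if the skew is strong.

So I'll tally three kinds of colony for each transformation: just green (G), just red (R) and mixed (B), including sectored ones. Among colonies containing red, the fraction without green estimates the Poisson zero term for green. That gives λg = ln(1 + B/R), and by symmetry λr = ln(1 + B/G). I want their total, λ, and the share λg/λ. Since only transformants grow, the mean per colony is λ/(1 − exp(−λ)).

I'll need plenty of the rarer single-colour colonies, and I'll bootstrap by transformation. I don't know that founding is independent and Poisson here, because cells may differ in competence. I'll flag that and compare different mixing ratios at constant total DNA.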